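A volunteer sees a large letter built from small ones and is told which level to name. The difference in speed between levels is consistent across halves of a session, but repeats poorly next week. The volunteer's state that day probably affects both halves alike.

A calculation of magnetic shielding in an excited hydrocarbon can also look sound by its own spin diagnostic, while a more complete method classifies the ring differently. That discrepancy is unexplained. The common thread is logical: neither check varies the condition on which the answer depends.

**Worked case.**

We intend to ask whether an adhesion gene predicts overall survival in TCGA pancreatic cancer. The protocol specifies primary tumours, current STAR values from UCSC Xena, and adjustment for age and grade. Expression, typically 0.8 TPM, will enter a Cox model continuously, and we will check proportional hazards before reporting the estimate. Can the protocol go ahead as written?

The only safeguard operates inside one set of derived measurements, and so cannot tell whether another set would agree. The STAR table corresponds to the single session or shielding method, and the proportional hazards test to the spin diagnostic. At this abundance, annotation and read assignment probably help determine patient order. A well-behaved model could thus announce, or dismiss, an association too confidently.

The protocol needs a second source. Standard quantifications of a low-abundance gene can correlate at roughly 0.4 and give conflicting survival conclusions, although the evidence is narrow and neither is known to be more accurate. Add Xena's legacy RSEM values without logging them again, and record STAR as primary. Keep the shared patients, measure agreement, and standardize each source. Fit identical Cox models and report both hazard ratios per standard deviation, describing the finding as processing-sensitive if the conclusions diverge.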